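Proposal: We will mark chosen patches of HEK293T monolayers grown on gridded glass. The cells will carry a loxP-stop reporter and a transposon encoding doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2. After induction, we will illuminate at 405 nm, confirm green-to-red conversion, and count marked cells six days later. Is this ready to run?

Review: My concern is that each enzyme must shed two anchors. When release needs two independent, inefficient events, their probabilities multiply. Here, if each PhoCl separated 30% of the time, only 9% of Cre would be freed, and the patches could turn red yet stay unmarked.

This layout can indeed photoconvert without detectable recombination in stable, inducible HEK293T cells. Incomplete cleavage is only a plausible explanation, because the version known to fail also lacks Cre's first 16 residues.

Please rebuild it as Cre-PhoCl-ERT2-ERT2, using full-length Cre with a free N-terminus and about seven glycine-serine residues between the ERT2 domains. One cleavage then removes both anchors. Some dark recombination will remain, so titrate a 24-hour doxycycline pulse from 2-10 nM, wash it out and illuminate promptly. Choose the dose by comparing reporter switching with and without light.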